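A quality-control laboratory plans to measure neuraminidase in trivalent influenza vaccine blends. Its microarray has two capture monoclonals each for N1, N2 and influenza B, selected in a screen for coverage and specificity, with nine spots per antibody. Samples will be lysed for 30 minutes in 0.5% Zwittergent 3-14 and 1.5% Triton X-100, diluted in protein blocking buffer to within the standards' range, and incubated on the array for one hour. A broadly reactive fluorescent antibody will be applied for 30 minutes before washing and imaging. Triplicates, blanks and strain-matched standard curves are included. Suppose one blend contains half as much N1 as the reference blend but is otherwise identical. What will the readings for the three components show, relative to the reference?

Your detergents release neuraminidase from membranes and aggregates, but could also disturb its epitopes or leave different subtypes clustered together. Clustering would matter if it carried enough N1 onto the N2 or B spots to change their signals. This lysis should disperse such mixed particles, and dilution in blocker reduces the detergent exposure during capture. Any modest effect on recovery should be shared by the blends and identically treated standards.

The broadly reactive label may bind each subtype with different strength, but the strain-matched curves account for that. It would couple the readings only if it became limiting, which is unlikely given the tiny amounts captured on the spots. Similarly, N1 would have to cross-react substantially with the other capture antibodies to shift their readings, and the specificity screen makes that unlikely. The blocker and slide background are common to both blends and covered by the blanks.

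You should see N1 at about 50% of the reference on both of its antibodies, with N2 and influenza B each at about 100%. Those figures apply to concentrations read from the standard curves, since raw N1 fluorescence need not fall by exactly half.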